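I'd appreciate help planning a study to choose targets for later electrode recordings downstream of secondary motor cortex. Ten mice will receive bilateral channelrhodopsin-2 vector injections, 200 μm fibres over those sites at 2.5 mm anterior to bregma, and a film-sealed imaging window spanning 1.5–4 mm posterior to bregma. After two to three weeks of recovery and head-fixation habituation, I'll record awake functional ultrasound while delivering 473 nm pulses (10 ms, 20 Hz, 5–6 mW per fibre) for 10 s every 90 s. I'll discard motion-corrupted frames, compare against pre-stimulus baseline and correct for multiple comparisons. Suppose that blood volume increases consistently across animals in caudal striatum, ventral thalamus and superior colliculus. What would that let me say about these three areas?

Functional ultrasound reports blood volume, so the first question is whether light could change it without channelrhodopsin. Blue light can warm tissue and dilate vessels near a fibre. Here, however, the 20% duty cycle gives only 1–1.2 mW per fibre during a train, and the window begins 4 mm behind the tips. Blue light is largely lost within roughly a millimetre of tissue, so direct vascular effects in these deep structures are unlikely.

Visible flashes are a separate possibility, mainly for the superior colliculus. Leaked light would favour its superficial layers, along with the lateral geniculate and visual cortex, whereas secondary motor cortex projects to its intermediate and deep layers. Leakage would explain the whole pattern poorly, and shielded connectors plus a few opsin-negative mice would establish any contribution.

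Stimulation may also evoke movement or arousal, whose real haemodynamic effects survive the removal of corrupted frames. This could add to the responses, but all three regions receive motor cortical input, making recruitment through that network the likeliest explanation. Focal responses that persist in trials with little movement would strengthen this reading.

The result would support saying that stimulating secondary motor cortex recruits these three areas, and that they are sensible electrode targets. It would not establish monosynaptic drive, increased local spiking or involvement during natural behaviour, since blood volume also reflects synaptic input and is too slow to separate direct from relayed effects. Electrodes should be aimed at the response peaks, where firing changes and latencies can be measured.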